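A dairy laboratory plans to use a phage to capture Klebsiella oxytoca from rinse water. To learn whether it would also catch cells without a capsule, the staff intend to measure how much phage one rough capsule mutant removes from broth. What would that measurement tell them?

The bound fraction, 1 − (free titer/cell-free control titer), depends on contact time and surviving surface material. Roughness does not define that material. In K. pneumoniae K7, rough ΔwcaJ keeps large polysaccharide and binds most GH-K3 phage within an hour, while a lookalike barely binds. One mutant therefore cannot represent capsule-free cells. Results differ among labs, and K. oxytoca needs its own check. Start with two different capsule mutants at 10 and 60 minutes, and examine any binder's polysaccharide on an alcian blue gel. Claim capsule-free capture only once chemistry confirms the capsule is absent.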